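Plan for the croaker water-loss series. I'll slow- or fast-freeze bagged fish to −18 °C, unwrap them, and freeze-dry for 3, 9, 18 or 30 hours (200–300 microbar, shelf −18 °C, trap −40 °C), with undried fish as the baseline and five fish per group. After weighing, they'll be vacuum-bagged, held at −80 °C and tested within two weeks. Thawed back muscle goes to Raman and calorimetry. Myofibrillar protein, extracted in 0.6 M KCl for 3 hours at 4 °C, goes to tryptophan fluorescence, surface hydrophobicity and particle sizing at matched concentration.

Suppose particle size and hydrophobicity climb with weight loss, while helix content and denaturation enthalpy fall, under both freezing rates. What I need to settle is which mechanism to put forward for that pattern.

Let's start with the balance, which mostly reports lost ice. That water has already left the protein, so does drying change anything? Behind the sublimation front, it should. Ice at −18 °C holds water activity near 0.84, whereas our chamber pressure implies roughly 0.2 in dried tissue at shelf temperature. That layer loses hydration water too, and greater weight loss means more muscle exposed.

Could we get the pattern without protein damage? Water contributes to the Raman amide I region, and moisture changes both enthalpy per gram and transition temperatures. We should therefore compare samples at matched hydration and express enthalpy per gram of protein. However, simply having less water would raise enthalpy per gram of tissue, and it cannot explain larger, more hydrophobic particles in extracts at matched buffer and concentration. Extraction misses the worst aggregates, so it probably understates the damage.

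Could oxidation or extra holding time be responsible? Our chamber contains thousands of times less oxygen than air, and storage is vacuum-bagged at −80 °C. Thirty hours at or below −18 °C is also short for ordinary frozen-storage damage. Neither is likely to drive the trend, and ice-crystal damage is shared with each undried baseline.

We should put forward dehydration-induced unfolding and aggregation. Loss of hydration water destabilises myofibrillar proteins, chiefly myosin, reducing helix and exposing hydrophobic surfaces that then associate. Concentrated salts may contribute, including during thawing. We should sample at a fixed depth, since whole-fish weight loss only approximates local drying.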